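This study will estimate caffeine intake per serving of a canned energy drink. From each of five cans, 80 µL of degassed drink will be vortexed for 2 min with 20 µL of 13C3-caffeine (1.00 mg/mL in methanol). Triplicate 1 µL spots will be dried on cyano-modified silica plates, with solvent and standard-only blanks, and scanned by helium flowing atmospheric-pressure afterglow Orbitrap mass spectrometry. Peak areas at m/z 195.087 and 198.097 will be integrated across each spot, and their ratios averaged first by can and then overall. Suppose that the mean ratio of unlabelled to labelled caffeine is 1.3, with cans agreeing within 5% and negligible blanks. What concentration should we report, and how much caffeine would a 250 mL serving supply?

Let's do the bookkeeping first. We add 20 µg of labelled caffeine to 80 µL of drink, equivalent to 0.250 mg per mL of original drink. Multiplying by 1.3 gives 0.325 mg/mL. Since the ion ratio counts molecules and the standard is slightly heavier, we multiply by 194.2/197.2 and get 0.320 mg/mL. No further dilution factor is needed.

Now, our drink spots contain acids and probably sugar, which the standard-only spots lack. These could suppress desorption or ionization considerably. However, we compare two forms of caffeine within the same spot, mixed before drying. Carbon-13 substitution barely changes volatility, adsorption or proton affinity, so even if we lost half the signal, we would lose half of each. Integrating across the spot also takes care of uneven drying.

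What would not cancel is an extra ion in just one channel. Natural caffeine's M+3 peak is far too small to matter. A more specific candidate is the ammonium adduct of glucose or fructose, also at about m/z 198.097, which our blanks would miss and which would make us read low. To cause a 10% error, it would need about a tenth of the standard's signal. Sugar may be plentiful, but it desorbs intact far less readily than caffeine and tends to dehydrate on heating. Our result also matches the usual 32 mg per 100 mL for these drinks, which argues against a large contribution. One spot of unspiked drink would check this directly.

We should report about 0.32 mg/mL, or 320 mg/L, which supplies about 80 mg of caffeine per 250 mL serving. The 5% agreement between cans corresponds to roughly 4 mg per serving.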